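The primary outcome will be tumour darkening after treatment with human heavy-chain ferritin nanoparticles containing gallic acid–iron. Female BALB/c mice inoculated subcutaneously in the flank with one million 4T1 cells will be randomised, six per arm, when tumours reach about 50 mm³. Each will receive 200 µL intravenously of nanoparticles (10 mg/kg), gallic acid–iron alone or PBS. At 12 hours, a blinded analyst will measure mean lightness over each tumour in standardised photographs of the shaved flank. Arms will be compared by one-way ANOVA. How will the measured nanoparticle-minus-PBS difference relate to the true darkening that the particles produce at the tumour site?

The nanoparticle-minus-PBS difference in mean lightness will be read as a fair estimate of the visible darkening caused by the particles, with a negative value meaning darker tumours. Allocation is random, injection volumes and photography are matched, and the analyst is blinded. BALB/c mice are albino, so skin pigment will not mask colour changes beneath the shaved flank.

Dark scabs could in principle be counted as darkening, since 4T1 tumours can ulcerate as they grow. To bias the comparison, though, scabs unrelated to treatment would have to be more extensive in one arm. Tumours of 50 mm³ are only about 5 mm across, a stage at which subcutaneous tumours usually have intact skin, and 12 hours leaves very little time for new crusts to form through growth. Any early scab is equally likely to fall in any arm, so it would add scatter without pushing the expected difference in either direction. If the particles themselves cause bleeding or surface damage that darkens the site, that is part of the effect being measured. Scabbing therefore gives no reason to change the outcome or discount the result.

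The measured difference should match the true darkening at the tumour site, within the sampling error of six mice per arm. It will be reported with a 95% confidence interval from Tukey comparisons following the ANOVA. Lower lightness with nanoparticles than with PBS will be taken as treatment-induced darkening, and lower lightness than with gallic acid–iron alone will show that the ferritin formulation darkens the site more than the free complex does.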